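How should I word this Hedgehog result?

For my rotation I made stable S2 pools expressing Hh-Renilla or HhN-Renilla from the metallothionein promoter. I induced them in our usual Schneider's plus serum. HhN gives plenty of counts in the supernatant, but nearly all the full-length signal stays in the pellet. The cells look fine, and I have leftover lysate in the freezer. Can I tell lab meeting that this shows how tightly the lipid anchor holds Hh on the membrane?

Best answer: Not yet, because much of that pellet signal may come from protein that never got its cholesterol anchor. Hh needs cholesterol as a reactant to cleave itself. Fly cells make none, and overexpression can outrun what serum provides, leaving luminescent precursor stuck in the ER.

Blot your frozen lysate for the signalling domain. Precursor runs around 80 kDa and product around 56 kDa. Work out f = product/(product + precursor).

Then repeat with both pools fed water-dispersible cholesterol, starting at 1× (4 µL/mL of a 250× concentrate). Give them five days, including it at every feed, and induce for 36 hours with 100 µM copper sulfate in fresh supplemented medium. Try 0, 0.5× and 2× too, plus carrier alone if you can, and keep the lowest healthy dose where f levels off.

If supply was the problem, cleavage and the medium/lysate ratio will climb for full-length Hh, while HhN release won't. Even then, don't call the leftover difference anchor strength, since the two proteins traffic differently.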